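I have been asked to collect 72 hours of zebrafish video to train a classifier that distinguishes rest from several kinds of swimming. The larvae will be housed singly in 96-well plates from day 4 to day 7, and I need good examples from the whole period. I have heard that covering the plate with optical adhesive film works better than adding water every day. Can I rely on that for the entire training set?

If I leave the wells open and refill them, I should expect behavior to be less robust and to tail off earlier than under film. My late footage could then be short of swimming examples. My best guess at the reason is the daily rise and fall in salinity, though shifting water levels might instead hide movement from the tracker. In that case, automatically generated labels could call a moving larva still.

I can count on film for usable recordings at these ages, without noticeable harm to the fish. That falls short of a guarantee that my own footage will be better, so one clutch goes to a pilot first. Half will be in open wells refilled daily. The rest will go into E3 on the evening of day 4, under film that stays on with no refills. I will record both together for all 72 hours and compare survival, final-day activity and day/night contrast.

Wells with trapped bubbles must stay out of the training set, so I will count them and load spares. If the sealed half does no worse and leaves enough clean wells, I will collect everything under film. Otherwise I will try a different film.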